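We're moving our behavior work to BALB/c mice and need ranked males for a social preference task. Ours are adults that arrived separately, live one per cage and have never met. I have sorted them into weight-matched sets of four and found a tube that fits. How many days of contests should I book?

The natural first try is a week of tube contests, but strangers meeting only there may keep trading ranks, probably for lack of territorial experience. First let every pair meet for 30 to 60 minutes in each partner's home cage, watching for injury. Expect the mouse with the greater share of defensive time to rank lower, whoever attacks more. Then book at least seven tube days. This comes from C57BL/6J males, and other labs' findings are mixed, so validate it in BALB/c by comparing reversal rates with time-matched tube-only sets.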